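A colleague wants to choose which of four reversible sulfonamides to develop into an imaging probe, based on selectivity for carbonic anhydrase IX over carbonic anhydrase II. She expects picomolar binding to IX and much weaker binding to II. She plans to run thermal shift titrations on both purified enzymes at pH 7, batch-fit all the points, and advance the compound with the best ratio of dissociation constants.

The detail that matters is the picomolar affinity for IX. Some sulfonamides this tight raise its Tm only until ligand equals protein, whereas the equilibrium model expects the rise to continue. A batch fit interprets the shortfall as weaker binding to IX. That shrinks the selectivity ratio, so she could discard her best compound. I would revise the plan as follows.

Use 5–10 µM enzyme and 0–200 µM compound in 1.5-fold or 2-fold steps, including an equimolar point and reaching 20 equivalents. Hold solvent constant, heat at 1 °C/min, and run a weaker reversible binder alongside.

Inspect the curves before fitting. Those that follow the model can be fitted whole. If precipitation flattens one well above 1:1, fit its soluble range. If candidate and control both flatten, troubleshoot the assay.

Where only the candidate flattens at 1:1, make the ligand-depletion model pass through the ligand-free Tm and the equimolar point, and leave the remaining plateau unfitted. This is the most important change, and it gives a provisional Kd.

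Then titrate that candidate at about pH 5, where binding should be weak enough for the entire curve to fit. Use the ligand-free Tm measured in that buffer. Convert both results with intrinsic Kd = observed Kd × fL × fP. Here fL = 1/(1 + 10^(sulfonamide pKa − pH)) is the deprotonated ligand fraction, and fP = 1/(1 + 10^(pH − zinc-bound water pKa)) is the protonated water fraction.

Intrinsic Kd should not depend on pH, so accept the estimate when the two values fall within about twofold. A larger gap or a persistent plateau leaves it unconfirmed and calls for an independent assay.

Finally, divide the observed pH 7 Kd for II by the accepted pH 7 Kd for IX, and choose the probe candidate from those ratios.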